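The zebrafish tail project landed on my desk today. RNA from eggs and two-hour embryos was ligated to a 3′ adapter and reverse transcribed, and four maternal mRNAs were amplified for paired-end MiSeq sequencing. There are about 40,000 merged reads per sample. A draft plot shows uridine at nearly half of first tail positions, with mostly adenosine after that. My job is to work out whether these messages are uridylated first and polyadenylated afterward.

It is tempting to read the order straight off the plot, but this preparation can produce a junction uridine peak that other methods don't support. All 40,000 reads share one library's biases, so no reanalysis can rule that out.

My priority is therefore ribodepleted RNA-seq from the same two stages. A few dozen junction-spanning reads per transcript at each stage should separate nearly half from a few percent. Sanger clones would check sequencing and processing, but would inherit the ligation and PCR.

Meanwhile, I'll check the UTR ends against the genome and recalculate each position as uridines divided by tails reaching that position. I'll also look up the RT primer, since terminal thymidines would favor A-ended molecules.

Then I'll tabulate counts by method, asking separately whether uridine occurs, how often, and where. If the peak replicates, I'll look for uridine followed by adenosine within single reads before suggesting an order. It could be real. Otherwise, I'll describe it as a possibly technical amplicon result and propose no mechanism.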